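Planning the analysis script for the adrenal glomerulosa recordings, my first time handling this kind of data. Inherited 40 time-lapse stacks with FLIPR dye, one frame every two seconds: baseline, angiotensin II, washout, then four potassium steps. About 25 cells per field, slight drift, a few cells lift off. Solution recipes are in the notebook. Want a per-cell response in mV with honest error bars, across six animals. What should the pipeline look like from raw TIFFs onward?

I'd extract single-cell traces, calibrate each against its own potassium steps, and treat the animal as the unit of replication.

- Correct drift by rigid registration, segment with Cellpose, and inspect the masks.
- Subtract local background and normalise to baseline. Exclude lifting cells by fixed rules, and log them.
- Fit plateau ln(F/F0) against ln(K) from the recipes, with an intercept, using only steps above 10 mM, where Nernst holds best.
- Expect slopes around 0.6 to 0.7 for blue dye at room temperature, though your cells may differ. Much lower may mean potassium isn't dominating, inflating the millivolts, so verify by patch.
- Convert the angiotensin response as ΔV = (25.4 mV/slope) × ln(F/F0) at 22°C, flagging poor fits, extrapolation and incomplete washout.
- Bootstrap animals, then fields, then cells, refitting the calibrations each time. Plot all six animal means.

Report potassium-equivalent millivolts, because the error bars won't capture departures from Nernst behaviour, particularly after angiotensin inhibits potassium channels. Your sampling also averages over voltage oscillations. Check three stacks by hand before running all forty.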